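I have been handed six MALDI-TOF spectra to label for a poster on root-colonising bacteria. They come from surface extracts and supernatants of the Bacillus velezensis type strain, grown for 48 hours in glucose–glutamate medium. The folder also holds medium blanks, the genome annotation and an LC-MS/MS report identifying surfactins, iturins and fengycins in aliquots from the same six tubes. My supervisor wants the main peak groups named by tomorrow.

Can I start from the three families I would normally expect? That goes wrong when the expectation rests only on a species name or gene cluster, because some Bacillus type strains carry the genes without making detectable product. In that position I would need a known producer alongside and a search across media, times and fractions.

Here, though, the LC-MS/MS report covers these very tubes. Production by this strain under these conditions is established, so I can label the spectra in the ordinary way without growing anything.

I will take the homologue masses from the report, calculate their protonated ions and the sodium and potassium adducts 22 and 38 Da higher, and match them within the instrument's tolerance. Anything also present in the medium blank gets excluded. Surfactin and iturin ions can crowd the same region, so I will match them peak by peak. For fengycins, around m/z 1450–1550, I will look first at the supernatants, where they are often stronger. Leftover peaks stay unlabelled, and the figure can go out tomorrow.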